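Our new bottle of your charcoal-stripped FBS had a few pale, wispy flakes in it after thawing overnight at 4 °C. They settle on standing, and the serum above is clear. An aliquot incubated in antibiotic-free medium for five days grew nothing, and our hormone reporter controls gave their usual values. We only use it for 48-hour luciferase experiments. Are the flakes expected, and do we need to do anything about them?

Yes, a few wispy flakes are normal in thawed FBS, and you can keep using the bottle. They are usually fibrin or lipoproteins that precipitate during freezing and thawing. Your clear serum, negative culture and normal controls give no reason for concern.

- You can leave the flakes to settle and pipette from above.
- To remove them, spin at about 400 × g for 5 minutes. If you want to filter, do so after dilution into medium, using 0.2 µm PES, since neat serum clogs filters.
- To limit further precipitation, swirl gently while thawing, avoid prolonged warming at 37 °C, and freeze single-use aliquots at −20 °C.

Any flakes that reach your wells may look like debris under the microscope, but shouldn't affect a 48-hour assay.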